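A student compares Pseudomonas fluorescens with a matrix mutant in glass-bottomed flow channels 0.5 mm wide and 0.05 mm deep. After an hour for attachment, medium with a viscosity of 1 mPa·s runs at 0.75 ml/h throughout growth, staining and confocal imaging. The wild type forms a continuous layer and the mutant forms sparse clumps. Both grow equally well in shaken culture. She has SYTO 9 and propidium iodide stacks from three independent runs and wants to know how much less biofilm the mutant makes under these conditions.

**Question 1. When can sparse clumps give a misleading measure of biofilm, and does that apply here?**

They mislead when flow is too gentle to carry off settled cells, as in wide, deep channels at around 1 mPa. Loose cells then stain along with attached ones and flatter a poorly adhering strain. Such channels need an identical faster flush before imaging.

To judge this case, calculate wall shear stress as 6μQ/(wh²). Viscosity μ is 0.001 Pa·s, flow Q is 2.1 × 10⁻¹⁰ m³/s, width w is 5 × 10⁻⁴ m and depth h is 5 × 10⁻⁵ m. The result is about 1 Pa, a thousand times that gentle level. This flow continued through imaging, so the clumps have already held on against substantial shear. She needs no added flush.

**Question 2. How should she calculate the difference?**

She can analyse the existing stacks in the usual way.

1. Apply one thresholding procedure to both strains, counting voxels positive for either dye.
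2. Multiply the count by the voxel volume and divide by the imaged area to obtain biomass in µm³/µm².
3. Average the fields within each channel, then the channels for each strain within each run.
4. Divide the mutant mean by the wild-type mean for each run.
5. Report the three ratios with their geometric mean, treating runs as the replicates.
6. Divide propidium iodide-positive volume by total stained volume to report the membrane-damaged fraction for each strain.

**Question 3. What may she conclude?**

If the ratios are consistently below one and the clumps have mostly intact membranes, she can report reduced biofilm formation by that factor at about 1 Pa. Equal growth in shaken culture argues against a general growth defect. As with any mutant, restoring biofilm by complementation would tie the phenotype to the deleted gene.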